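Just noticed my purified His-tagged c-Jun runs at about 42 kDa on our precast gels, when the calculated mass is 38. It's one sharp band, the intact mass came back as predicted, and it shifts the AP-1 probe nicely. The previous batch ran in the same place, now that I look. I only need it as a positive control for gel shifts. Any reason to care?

No, it's fine to use. An apparent 42 kDa for a 38 kDa protein is ordinary on SDS-PAGE, where migration depends on composition, the tag, the gel system and the ladder, and c-Jun commonly runs a little high.

The intact mass is the much more accurate measurement, and it matches. You also have one sharp band, agreement between batches and the DNA binding you need from a positive control.

Note "runs at about 42 kDa, intact mass correct" on the batch record so the next person doesn't wonder, and carry on with your gel shifts.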